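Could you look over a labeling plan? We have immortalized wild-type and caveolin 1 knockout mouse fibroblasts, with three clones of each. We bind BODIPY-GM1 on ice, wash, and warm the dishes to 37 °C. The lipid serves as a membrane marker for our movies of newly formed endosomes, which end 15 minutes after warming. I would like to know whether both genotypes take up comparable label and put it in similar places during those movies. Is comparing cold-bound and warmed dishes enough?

Yes, that comparison suits your question. Brief labeling misleads when it is used to rule out a sorting defect in cells without caveolae. That defect emerges under prolonged lipid excess, such as 5 µM probe for 3 hours at 37 °C followed by a 1-hour chase. Your cells get one cold pulse and your movies end at 15 minutes, so that load never builds up. Go ahead as planned.

Label all clones with the same probe batch at similar cell density. Image one set straight after the cold wash, and another after 15 minutes of warming, using identical settings. Subtract background, then compare whole-cell intensity and the number and position of puncta. Summarize by clone, and repeat on separate days.

I would expect similar results, because caveolae bud slowly and other routes probably handle most early uptake. Findings vary between laboratories, though, so confirm the match in your own dishes before collecting the movies. Report it as comparable labeling and distribution over the period you film.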